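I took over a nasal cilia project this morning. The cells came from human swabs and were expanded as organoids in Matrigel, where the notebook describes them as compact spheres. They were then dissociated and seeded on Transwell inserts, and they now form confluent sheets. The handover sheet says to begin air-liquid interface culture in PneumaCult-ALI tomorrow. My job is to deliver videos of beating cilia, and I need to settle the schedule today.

If I reacted only to the words "compact spheres", I would wrongly add four days to this job. Compactness matters when nasal organoids are differentiated intact in Matrigel. Their ciliated surface faces the center, and a filled center probably leaves cilia no room. In that setting, I would first encourage lumens with four days of Advanced DMEM/F-12 free of growth factors and inhibitors. I would also check it against untreated wells, since laboratories have had mixed success with it.

These cells, though, are now monolayers on inserts. Their apical surface faces the open upper chamber, whatever shape they had before. I have no lumen to open, so the handover schedule stands.

Tomorrow I will confirm that the sheets are intact, remove the apical liquid and put complete PneumaCult-ALI in the lower chamber. I will feed every other day, rinse off mucus as it accumulates and allow the usual three to four weeks. Then I will film fields chosen in advance across each insert and stain a spare membrane for acetylated tubulin.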